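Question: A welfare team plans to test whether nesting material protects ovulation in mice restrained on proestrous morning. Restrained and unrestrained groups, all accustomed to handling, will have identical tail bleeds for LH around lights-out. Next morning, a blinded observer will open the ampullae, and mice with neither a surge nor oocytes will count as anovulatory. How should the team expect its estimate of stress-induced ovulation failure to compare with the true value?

Model answer: Bleeding is itself stressful, but all groups are habituated and bled alike, so it is an unlikely source of a difference between them.

More serious is that a provoked process is judged only after a long delay. When its signs are temporary, the earliest responses are the ones that go unrecorded. For example, blocking protein synthesis initially holds back the induction of some genes, but their transcripts later catch up, probably through stress signalling and lost feedback. A late sample shows no inhibition.

Here the temporary sign is an occupied ampulla. Oocytes released ahead of time can leave it before dissection, so the estimate will tend to be too high. Nesting material might then be credited with rescuing ovulation when it had only preserved its timing. The size of the error cannot be deduced. Thin evidence suggests about a tenth of stressed mice without a detected surge, varying widely between cohorts.

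Flat evening LH plus an empty ampulla is therefore insufficient to diagnose anovulation. The team should collect intact oviducts 16 to 17 hours after the expected peak, search their whole length whenever the ampulla is empty, and note oocyte number and position. Each housing group should be reported in three classes: ampullary oocytes, downstream oocytes suggesting early ovulation, and none detected on either side.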